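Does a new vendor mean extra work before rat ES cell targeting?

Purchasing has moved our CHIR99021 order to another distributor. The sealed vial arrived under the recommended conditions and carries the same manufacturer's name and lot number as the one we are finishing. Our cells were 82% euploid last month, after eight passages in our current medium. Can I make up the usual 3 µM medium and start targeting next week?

Yes, go ahead. Extra testing is warranted when the CHIR99021 itself comes from a different source, because products of similar stated purity can differ sharply in how much aneuploidy they cause, even while cells grow normally. In that case you would karyotype parallel cultures before exposing your stock.

Your manufacturer and lot number are unchanged, so this is the material your cells already stayed euploid in. Only the seller differs. Dissolve it as usual, log the lot, plan clone numbers from your recent result, and do the routine karyotype on targeted clones before injection.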